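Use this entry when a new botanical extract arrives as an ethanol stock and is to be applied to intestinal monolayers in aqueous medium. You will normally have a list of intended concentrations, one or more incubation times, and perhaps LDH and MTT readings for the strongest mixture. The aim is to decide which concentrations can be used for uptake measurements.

1. Put every intended concentration into one twofold series, continuing to about an eighth of the lowest. This matters most, because an extract can appear harmless at the top yet rupture membranes at a quarter or an eighth of that dose. To save wells, sacrifice concentrations you will not use.

2. Dilute in ethanol first, then deliver identical volumes into medium, so that solvent effects stay constant. Set up vehicle and full-lysis controls to define the scale.

3. Record each cell-free mixture's absorbance on either side of a quick, low-speed spin, choosing 370 nm for flavonoids. Work out 100 × (before − after) / before. Losses that increase with dose indicate precipitation, so the nominal dose may misstate exposure. Discarding the pellet does not correct this.

4. Assay LDH for each planned incubation time. Overnight treatment can cause leakage at severalfold lower doses than a few hours does.

5. Rinse the same monolayers and measure MTT as supporting information only. Leaking cells can give a strong signal, possibly because mitochondria fail later than membranes.

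6. Graph 100 × (treated − vehicle) / (lysis − vehicle) against concentration. Working upward, approve only tested doses below the first to break the conventional 10% limit, and test lower if none passes. Disregard improvement further up, since it may reflect material leaving solution.

7. Spike cell lysate with extract and compare it with vehicle-spiked lysate, because suppression of the assay also produces low readings. A pass here is no substitute for testing a dose on cells.

8. Check LDH again in medium from the actual uptake wells, since damaged membranes distort uptake values.

Repeat this procedure for each extract and cell line, as thresholds do not carry over. The evidence for reversed curves is slim, and precipitation remains an unconfirmed cause. Fully soluble preparations are of less concern, and steps 3 and 6 will show how yours behaves.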